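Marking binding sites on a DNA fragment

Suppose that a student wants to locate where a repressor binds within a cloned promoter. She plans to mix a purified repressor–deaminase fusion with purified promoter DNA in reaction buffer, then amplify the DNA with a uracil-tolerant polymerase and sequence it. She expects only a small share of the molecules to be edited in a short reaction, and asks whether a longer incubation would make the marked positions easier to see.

Extend the incubation, and include a no-enzyme control for the same period. Deaminated molecules stay in the tube, so edits can accumulate while the enzyme remains active and suitable substrate remains.

Longer exposure can cost signal in living cultures. In Pseudomonas aeruginosa without uracil-DNA glycosylase, promoter editing by LasR–AIDΔ crests at about a day and declines with further induction and passaging. The student's reaction contains only purified components, with no growth or transfer to replace the edited DNA. She should go ahead with the longer reaction.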